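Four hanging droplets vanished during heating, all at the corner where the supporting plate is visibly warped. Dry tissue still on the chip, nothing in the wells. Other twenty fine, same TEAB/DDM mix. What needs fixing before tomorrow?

Replace the warped plate. It has almost certainly opened a gap at that corner, letting vapour escape and the droplets evaporate. Tissue still on the chip and empty wells fit drying much better than falling, and the twenty good droplets give you no reason to change the buffer.

Choose a rigid plate rated for your heating temperature, and check that both it and the chip lie flat. Renew any gasket or seal and clamp evenly, without overtightening. If your setup uses water for humidity, make sure the corner wells get their share.

Today, run buffer-only droplets through the full heating step, including all four corners, and compare their volumes after cooling with the assembly still closed. If that corner still shrinks, rotate the assembly 180 degrees on the heater and repeat. A failure that follows the assembly means a leak, while one that stays put means uneven heating. If you can't get a flat plate by tomorrow, use only positions that pass this test, or switch to capped low-bind PCR tubes under a heated lid.

Keep the four dried samples, as they may well be recoverable. Add the original volume of water, since the DDM remains, repeat the heating with a good seal, and add the enzyme in fresh TEAB. Flag them in the analysis, and recut if they are needed for a quantitative comparison.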